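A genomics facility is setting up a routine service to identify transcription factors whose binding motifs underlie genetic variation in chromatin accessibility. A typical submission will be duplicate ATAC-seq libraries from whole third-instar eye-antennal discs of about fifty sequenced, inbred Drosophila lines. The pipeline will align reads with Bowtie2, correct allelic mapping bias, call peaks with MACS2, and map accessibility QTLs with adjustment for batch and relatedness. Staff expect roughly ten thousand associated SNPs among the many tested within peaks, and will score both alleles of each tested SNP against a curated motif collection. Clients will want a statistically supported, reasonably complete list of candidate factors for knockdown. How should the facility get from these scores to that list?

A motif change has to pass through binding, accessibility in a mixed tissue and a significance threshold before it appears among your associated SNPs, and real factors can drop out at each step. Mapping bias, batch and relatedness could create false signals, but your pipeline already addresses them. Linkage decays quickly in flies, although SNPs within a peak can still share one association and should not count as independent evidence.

Could a factor still be lost after its variants have passed all those steps? An eye-antennal disc contains many cell types, and a photoreceptor factor can act only at sites available in photoreceptors. It might explain a few dozen of your ten thousand associations. In one test across all peaks, those would sit among chance changes to the same motif in regions where the protein never binds. Broadly active factors would stand out while restricted ones could vanish, and matching on GC content or allele frequency would not undo that dilution.

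The comparison should therefore be made where each factor could work. I would define accessible regions for each cell type from a single-cell ATAC atlas of third-instar discs. It only supplies coordinates, so one independent atlas can serve every such submission. For each motif and region set, use Fisher's exact test to ask whether associated SNPs alter the motif more often than unassociated ones, counting linked variants once. Both groups must come from that same set, or the cell type's usual motif content would look like a genetic effect.

Run a pooled test alongside for broad factors, and control the false discovery rate across all combinations. Give clients the passing motif families and their members expressed in the matching cells, noting that effects undetected in bulk remain out of reach.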